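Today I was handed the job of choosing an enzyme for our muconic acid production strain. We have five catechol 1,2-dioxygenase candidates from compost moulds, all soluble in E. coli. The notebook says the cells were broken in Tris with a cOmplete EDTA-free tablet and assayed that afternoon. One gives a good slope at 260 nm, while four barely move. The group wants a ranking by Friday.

I cannot rank these yet, because that tablet can remove nearly all the activity of a yeast catechol dioxygenase. I might simply be selecting for tolerance of the cocktail. The evidence comes from a single enzyme, so I need to check whether mould proteins behave similarly. My one good candidate does not clear the buffer for the others.

I will grow new cultures, halve each pellet and lyse cold at pH 7.5, with and without the tablet, leaving out EDTA. Desalting the leftovers would settle nothing, since the inhibition may not reverse. I must also assay straight away, as freezing can destroy activity and a day in the fridge can cost about half.

I will follow 260 nm with 0.5 mM catechol in 50 mM Tris-HCl, pH 7.5, at 25°C, subtracting the empty-vector slope. Then I will dose some clean lysate with cocktail at the original concentration and exposure time. Any candidate that gains activity on omission and loses it on addition counts as functional. Friday's ranking will use only the fresh, inhibitor-free rates.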